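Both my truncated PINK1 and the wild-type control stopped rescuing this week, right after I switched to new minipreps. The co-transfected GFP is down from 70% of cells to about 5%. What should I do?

Remake the DNA with an endotoxin-free midiprep kit, and use the old preps meanwhile if you have any left. With GFP down to 5%, too few cells are being transfected to show rescue, so there is no reason yet to doubt the constructs.

- The likeliest cause is carryover of endotoxin, salt or ethanol, which can spoil delivery of everything in the mix, including good GFP plasmid. Rounded or dying cells would support this. If you must use minipreps, include the optional wash, spin the column dry and avoid overloading it.

- The concentration may also be wrong, because RNA inflates absorbance readings and throws off the ratio of reagent to DNA. Measure with a DNA-specific dye, or run a nominal 200 ng beside an old prep. You want equally bright, mostly supercoiled bands, with A260/280 around 1.8 to 1.9 and A260/230 around 2 or above.

- Less likely, the cells or reagent went off in the same week. The fix then is fresh reagent and a low-passage, mycoplasma-negative vial, transfected at 70 to 80% confluence.

One overnight test will separate bad DNA from bad cells or reagent. In a 24-well plate, transfect a trusted GFP prep alone, mixed with each new miniprep, and mixed with any old plasmid that worked, keeping the total at 500 ng per well. If only the wells with new DNA fail, it is the preps. If everything fails, replace the reagent and cells. If your GFP was also newly prepared, give it its own well.

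Start the midiprep cultures from single colonies the same evening so that you lose no time. If you need to salvage the current DNA, ethanol precipitation with a 70% ethanol wash removes salt, though it will not reliably remove endotoxin.

Repeat the rescue once GFP is back near 70%. Should wild type still fail then, blot for PINK1 and sequence both plasmids in full to catch a mix-up or rearrangement.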